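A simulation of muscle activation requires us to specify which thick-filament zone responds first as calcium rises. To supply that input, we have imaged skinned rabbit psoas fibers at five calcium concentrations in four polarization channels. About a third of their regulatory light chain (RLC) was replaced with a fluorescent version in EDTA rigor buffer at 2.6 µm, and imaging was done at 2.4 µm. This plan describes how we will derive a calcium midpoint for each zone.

The midpoints will come from probe orientation, with label density estimated separately. Partial exchange in rigor tends to load the proximal P-zone most heavily, probably because access outside overlap outweighs any loosening of RLC by strain. Raw polarized intensity changes would then exaggerate that zone's response, and its blurred signal could pull neighboring midpoints toward its own.

1. We will predict labeling from the length during exchange. Half of 2.6 µm minus a 1.1 µm thin filament leaves 0.2 µm exposed on each side of the M-line. Shortening afterward does not move the label along the thick filament.

2. We will measure the point spread function (PSF) with small beads. At a width near 470 nm, the two P-zones should merge into one bright center.

3. We will fit total intensity with PSF-convolved P-, C- and D-zone densities, ρ, starting nonspecific binding at 10%. Comparison with a uniform model will separate enrichment from optical dimming of the tips. Reports of this bias are inconsistent across laboratories, so this fit will decide whether our fibers have it.

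4. At each calcium concentration, we will convert the four channels into the intensity-normalized order parameter P2 = (3⟨cos²θ⟩ − 1)/2, with θ measured between probe and filament axis.

5. We will extract zonal values by fitting observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution.

6. We will fit each zone's P2 against calcium with a Hill curve to obtain its midpoint and uncertainty.

7. We will repeat steps 5 and 6 with uniform density. Little change is expected, but this needs confirming. We will also check that sarcomere-averaged P2 matches whole-fiber measurements and that a relaxed troponin C control has flat P2.

The simulation will assign a leading zone only if the midpoints are distinguishable and their order holds under both density models.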